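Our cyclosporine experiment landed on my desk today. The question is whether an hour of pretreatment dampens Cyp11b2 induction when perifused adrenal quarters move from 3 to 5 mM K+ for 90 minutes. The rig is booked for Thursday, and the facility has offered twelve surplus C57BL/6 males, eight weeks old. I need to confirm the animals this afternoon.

I will request twelve females instead, even if Thursday slips. Female quarters should give about a twofold rise in Cyp11b2 with this step. Male quarters would probably sit near onefold with or without cyclosporine, telling me nothing about the drug. The evidence for that is slim, so a few spare males could run beside females in a vehicle pilot, scored separately. All will get potassium-deficient chow overnight, a step I am retaining without proof that it matters. Cyclosporine goes in only after I see the females respond.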